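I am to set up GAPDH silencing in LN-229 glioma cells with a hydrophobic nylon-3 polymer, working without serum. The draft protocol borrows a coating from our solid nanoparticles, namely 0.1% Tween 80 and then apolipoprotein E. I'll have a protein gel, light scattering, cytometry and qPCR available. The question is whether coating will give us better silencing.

First, I'm striking the Tween step. On these polyplexes, that polysorbate precoat wipes out uptake in serum-free glioma culture. It also puts more ApoE on the gel, so following the band would lead me straight to the failed preparation. I can't assume that using less or washing off the excess would help, because neither is an established fix.

Instead I'll complex the siRNA at N/P 5 in 10 mM HEPES, pH 7.2, for 30 minutes. ApoE goes straight in at 12.5 µg/mL for an hour at room temperature. Each well of a 24-well plate gets 50 pmol of labelled siRNA for 24 hours, with uncoated particles and siRNA alone in neighboring wells. Nylon-3 complexes stuck to the cell surface inflate fluorescence, so I need trypan blue before cytometry.

I expect roughly 70% more uptake, but my job is silencing. Uncoated nylon-3 lowers target mRNA by around a third, and the extra gain from ApoE is less secure. I'll run qPCR with scrambled controls and keep the coating only if it lowers GAPDH further.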